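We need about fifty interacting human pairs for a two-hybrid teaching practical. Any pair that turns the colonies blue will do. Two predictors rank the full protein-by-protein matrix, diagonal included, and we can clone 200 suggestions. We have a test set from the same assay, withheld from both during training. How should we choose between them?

Most people would ask about leakage, but neither model has seen your test set.

What catches my eye is that easy and hard predictions share one ranking, so a taste for easy ones can pass for skill. Self-interactions are much denser than other interactions, and a model favouring them can win while finding almost no partners. Anyone seeking partners must count those self-pairs and compare models on and off the diagonal separately.

That may well happen here, but it misleads only if self-pairs are worth less to you. A homodimer that gives blue colonies is a complete success for your class. Rank the whole matrix apart from training pairs, compare precision in the top 200, and clone the winner's list.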